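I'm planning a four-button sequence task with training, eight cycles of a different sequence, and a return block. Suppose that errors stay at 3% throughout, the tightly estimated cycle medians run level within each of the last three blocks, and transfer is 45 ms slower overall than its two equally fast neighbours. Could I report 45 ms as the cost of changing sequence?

The usual fear is that people have traded speed for accuracy, but your steady error rate answers that.

Your design does resemble those in which averaging buries a brief effect among many less affected trials. People can begin adapting to a repeating transfer sequence within two or three cycles, and may need as long to settle back afterwards. A block contrast then probably understates the initial disruption from both sides.

That requires early and late cycles to differ, however, and in the outcome you describe they don't. The first transfer cycle is as slow as the eighth, and the return block starts at its settled speed. Cutting out a short window would estimate the same quantity with more noise. Use all the cycles, subtract the neighbouring blocks as usual, and report 45 ms with its confidence interval.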